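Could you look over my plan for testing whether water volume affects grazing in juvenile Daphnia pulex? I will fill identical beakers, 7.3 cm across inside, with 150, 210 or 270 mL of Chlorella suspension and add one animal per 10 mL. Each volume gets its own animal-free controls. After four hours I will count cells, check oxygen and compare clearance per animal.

Use wider beakers for the larger volumes, keeping water depth divided by diameter constant. Topping up identical beakers raises that ratio, which slows swimming and lowers clearance, so shape would masquerade as volume. Oxygen and animal-free controls can look normal because the grazing itself changes.

For ratio r and volume V in millilitres, the diameter in centimetres is D = (4V/(πr))^(1/3). At r = 0.5, you need 7.3, 8.1 and 8.8 cm. Avoid fixing depth instead, since widening generally raises clearance. Proportional scaling has not been directly tested, so repeat the series at a second ratio.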